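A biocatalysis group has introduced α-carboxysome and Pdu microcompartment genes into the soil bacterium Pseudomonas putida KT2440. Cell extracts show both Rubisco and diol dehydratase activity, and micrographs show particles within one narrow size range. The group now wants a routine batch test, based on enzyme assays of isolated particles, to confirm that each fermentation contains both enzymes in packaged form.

Split each batch sample before lysis, run the standard carboxysome and Pdu purifications unchanged, and assay both enzymes in both products. To see why, write recovered activity as packaged activity multiplied by the fraction recovered. That fraction depends on both particle type and procedure, and can approach zero for the other procedure's particles, even at equal diameters. A zero reading therefore cannot distinguish failed packaging from failed recovery, so each type needs its own procedure. This behaviour is established in just one other host, so first test single-operon P. putida strains both ways.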